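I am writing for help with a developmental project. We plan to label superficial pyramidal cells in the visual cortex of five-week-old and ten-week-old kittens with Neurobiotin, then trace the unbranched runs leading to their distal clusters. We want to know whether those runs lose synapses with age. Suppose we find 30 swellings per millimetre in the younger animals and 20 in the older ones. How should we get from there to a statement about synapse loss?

A fall in swellings would not by itself establish a fall in synapses. In adult cat primary visual cortex, peroxidase-filled superficial pyramidal axons form synapses at almost all cluster boutons but at only about half the swellings on linking runs. The others are bulges with mitochondria and no vesicles, which light microscopy cannot reliably tell from boutons. Whether that holds for kittens and your label is unsettled, so treat one synapse per swelling as an assumption to check at each age.

1. Reconstruct at 100×, recording cluster boutons and linking swellings separately for every cell.

2. Include the very small swellings and note their size. Size may predict synapses better than location does, so discounting a count that already leaves them out could undercount.

3. Provisionally weight cluster boutons by about 1 and linking swellings by 0.4 to 1. Let the linking weight vary independently at the two ages, since a shared weight would cancel and conceal the problem.

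4. Compare the ranges. Your figures give 12 to 30 synapses per millimetre at five weeks and 8 to 20 at ten weeks. Separated ranges could simply be reported, but these allow a loss, no change or a gain.

5. Because the conclusion changes, take mapped samples of clusters and linking runs at both ages for serial electron microscopy. Re-section at 60 nm and score every mapped swelling for vesicles and a postsynaptic density. This removes false counts from the sampled stretches.

6. Keep those results separate by swelling size, cell and myelination, as a pooled fraction may hide differences. Multiply each count by its matching measured fraction.

With counts like yours, preserve tissue for electron microscopy from the first animal onward, and base the claim of synapse loss on the corrected densities at the two ages.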